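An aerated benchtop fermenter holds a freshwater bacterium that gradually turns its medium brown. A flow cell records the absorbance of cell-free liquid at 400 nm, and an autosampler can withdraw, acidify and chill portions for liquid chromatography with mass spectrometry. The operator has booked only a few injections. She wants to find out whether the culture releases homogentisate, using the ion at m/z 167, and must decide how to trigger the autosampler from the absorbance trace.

Trigger sampling when absorbance first rises above baseline. To see why, let homogentisate H be released at rate p and oxidized at rate kH, so that dH/dt = p − kH. Once release slows, rapid oxidation empties this pool. Colour comes later, as the oxidation products polymerize, and can keep rising with H near zero. Triggering on the steepest or darkest part of the trace can therefore miss it, whatever the detector. This mechanism is probable rather than proven, so use the spare injections around onset, at most 12 hours apart.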